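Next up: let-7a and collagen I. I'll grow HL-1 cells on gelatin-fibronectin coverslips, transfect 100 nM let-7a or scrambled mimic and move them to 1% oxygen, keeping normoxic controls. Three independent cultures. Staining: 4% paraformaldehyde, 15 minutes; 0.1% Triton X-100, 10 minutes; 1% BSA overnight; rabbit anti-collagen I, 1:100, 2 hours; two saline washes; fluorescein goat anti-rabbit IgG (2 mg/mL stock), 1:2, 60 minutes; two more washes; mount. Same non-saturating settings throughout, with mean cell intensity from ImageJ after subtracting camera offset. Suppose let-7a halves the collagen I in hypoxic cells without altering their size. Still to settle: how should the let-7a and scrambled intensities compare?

A halving of collagen halves the measured intensity only if nearly all the light comes from antibody bound to collagen. Subtracting camera offset removes the electronic baseline but leaves every source of background fluorescence in the specimen.

The fixation, permeabilisation and block are ordinary, but the secondary antibody is not. A 2 mg/mL stock at 1:2 gives 1 mg/mL, roughly 100 to 500 times the usual 2–10 µg/mL. Specific sites saturate far below this, whereas nonspecific adsorption to fixed, permeabilised cells keeps rising. A 1% BSA block and two saline washes are unlikely to control it. HL-1 cells are cardiomyocyte-like and should contain only modest collagen I, so this background could easily exceed the specific signal. It would also be similar in both groups, and an added background does not cancel in a ratio.

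As a rough illustration, if scrambled cells give 20 units of specific signal on 100 units of background, let-7a cells give 10 on 100. The ratio is then 110/120, or 0.92. Even a background merely equal to the control signal would give 0.75.

The coating is a smaller concern. Gelatin is denatured collagen, largely type I, so the primary may stain it beneath and between the cells. That depends on the antibody's species and conformational specificity, and it would compress the difference further.

The let-7a and scrambled cells should therefore look similarly bright, with a ratio much nearer 1 than 0.5, despite the real halving. The secondary should be titrated around 1:200 to 1:1000, with a goat serum block and at least three longer washes. Cells stained without primary will establish the background to subtract, and a cell-free coated coverslip will reveal any gelatin staining. Only then should the corrected ratio approach 0.5.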